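Showing that something is in place is easier than showing that it works, and so tends to give optimistic answers. After an essential bacterial gene is edited, for instance, sequencing still finds variants that will vanish with further growth, probably because surplus enzyme capacity cushions the damage. Their presence passes for health until they face a harder test.

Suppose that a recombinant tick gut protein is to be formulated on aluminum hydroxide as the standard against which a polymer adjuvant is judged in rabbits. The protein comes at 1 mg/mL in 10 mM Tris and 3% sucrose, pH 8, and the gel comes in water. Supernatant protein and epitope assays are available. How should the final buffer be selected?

Both assays establish only that intact antigen is in place, and could approve a mixture that fails later. Like the early sequencing read, adsorption precedes the real test, here immunization, and a feeble standard would favor the polymer. The remedy differs, however, because it involves composition rather than waiting.

Influenza hemagglutinin stem protein on low-salt alum binds almost completely yet immunizes mice poorly, and does much better with salt. For a tick protein in rabbits, this is a suspicion to test. Prepare one candidate in the supplied buffer and another with a final 140 mM NaCl. Check for desorption, precipitation and epitope loss, accepting 70–80% binding. Then select by rabbit antibody responses at three antigen doses spanning a hundredfold range, with aluminum fixed.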